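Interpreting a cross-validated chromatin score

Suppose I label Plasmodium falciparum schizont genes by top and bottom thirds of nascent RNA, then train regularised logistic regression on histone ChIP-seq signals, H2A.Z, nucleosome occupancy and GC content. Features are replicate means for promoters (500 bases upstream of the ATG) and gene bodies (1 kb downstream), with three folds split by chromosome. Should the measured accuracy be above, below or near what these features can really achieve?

The signal starts as nucleosomes on DNA, becomes fragments and mapped reads, and is then averaged into your windows. That averaging is the first place where useful information could be left behind. Plasmodium transcription often starts several hundred bases or more before the ATG, so your promoter window will frequently contain 5′ untranslated sequence and miss the core promoter. For this to cost much, the missed chromatin would have to say something quite different from what you retain. H2A.Z and the associated active marks extend broadly across intergenic regions, however, and your downstream window captures early coding chromatin. Many genes also have several start sites, so realigning introduces its own errors. I would expect a small change, in either direction.

During library preparation and mapping, very AT-rich fragments are preferentially lost from both ChIP and nascent RNA samples. Shared bias could therefore make the features predict the labels for technical reasons. It would need to move many genes between the outer thirds to dominate, which is unlikely given the wide range of transcription. A GC-only baseline will show how much composition could explain.

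Finally, the averaged signals reach the classifier, which sees only two thirds of the labelled genes in each fit. That still leaves roughly 2,400 examples for a few dozen features at most, so little performance is lost. Splitting by chromosome keeps neighbours with shared chromatin together, removing the main route for leakage, while averaging replicates reduces measurement noise.

Your measured accuracy should be near what these features can achieve, perhaps a few percentage points below the best possible model as a rough estimate. Keep scaling and penalty selection within the training folds, and describe the score as distinguishing the top and bottom thirds of schizont genes, since classifying all genes would be harder.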